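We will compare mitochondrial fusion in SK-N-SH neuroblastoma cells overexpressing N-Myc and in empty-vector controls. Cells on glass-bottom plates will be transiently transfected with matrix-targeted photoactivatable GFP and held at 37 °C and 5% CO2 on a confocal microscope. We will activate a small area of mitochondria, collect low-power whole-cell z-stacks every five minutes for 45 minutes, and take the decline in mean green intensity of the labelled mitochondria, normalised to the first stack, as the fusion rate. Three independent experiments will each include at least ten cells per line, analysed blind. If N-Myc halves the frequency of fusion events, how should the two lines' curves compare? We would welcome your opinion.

Your assay relies on adherent cells whose mitochondria can be followed in a z-stack, and on a soluble matrix label that stays fluorescent and is diluted when labelled mitochondria fuse with unlabelled ones. SK-N-SH cells on glass should meet those conditions, and whole-cell stacks allow for rounder cells and mitochondria moving between planes.

I did consider whether the signal could fall because mitochondria are lost, particularly if N-Myc alters mitophagy. Delivery to lysosomes would quench GFP, but to rival fusion it would have to remove a substantial share of the labelled mitochondria within 45 minutes. Basal turnover takes many hours to days, so a rough expectation is a few percent at most. You are also measuring the mean intensity of the remaining labelled mitochondria, which is fairly insensitive to some disappearing. Bleaching over ten low-power stacks should likewise be small and similar in both lines.

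The other consideration is that activated GFP spreads within seconds through mitochondria that are already connected, without any new fusion. If the lines differ in connectivity, that will change their initial spread, but it should be largely complete by the first stack, and your normalisation removes most of its effect. Activating a similar small fraction of the network in each cell will keep the scope for later dilution comparable.

I would expect both curves to fall, with the N-Myc curve falling more slowly and staying above the control. If each event shares a similar amount of matrix, its initial slope should be roughly half as steep, and it should take about twice as long to reach a given level. The drop at 45 minutes need not differ twofold, because the curves flatten as mixing proceeds, so compare early slopes or fitted rate constants. The plan is sound for detecting this difference.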